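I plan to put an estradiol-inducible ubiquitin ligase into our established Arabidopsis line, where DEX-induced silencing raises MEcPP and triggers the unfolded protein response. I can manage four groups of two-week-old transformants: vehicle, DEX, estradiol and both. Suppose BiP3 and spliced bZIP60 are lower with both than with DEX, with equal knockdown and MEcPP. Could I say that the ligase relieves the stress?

Best answer: Most people would worry that the second construct interferes with silencing, but equal knockdown and MEcPP would dispose of that.

What remains is that your protein is always accompanied by a small molecule that its control lacks. Such comparisons make side effects look specific. In protein melting assays, a shift relative to solvent can suggest a specific binding site, yet plain detergent can match it, probably by sticking weakly to oily patches. Your small molecule is estradiol, and you could be crediting its work to the ligase.

Estradiol can suppress both your markers in MEcPP-stressed plants with no estradiol-inducible construct at all, without disturbing knockdown or MEcPP. So you couldn't say it yet. In your first run, swap the unstressed groups for the parental line on DEX plus vehicle and DEX plus estradiol. Claim relief only if the transformants drop further, as tested by the genotype × estradiol interaction.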